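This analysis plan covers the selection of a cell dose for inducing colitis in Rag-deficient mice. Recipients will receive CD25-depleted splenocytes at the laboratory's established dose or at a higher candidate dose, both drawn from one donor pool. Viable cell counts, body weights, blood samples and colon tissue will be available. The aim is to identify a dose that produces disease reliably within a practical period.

We will not assume that severity rises with dose. Going from 20 to 40 million splenocytes can prevent colitis at unchanged proportions, because regulatory T cells (Tregs) are rebuilt after transfer, partly by conversion of conventional cells. Absolute subset numbers will therefore guide the decision.

1. We will stain the depleted inoculum for CD4, CD25, Foxp3 and CD19, and calculate subset dose = total viable cells × subset fraction.
2. We will flag a dose as potentially protective if it combines roughly 6 million conventional CD4 cells with B cells (10 million is enough) and CD25−Foxp3+ cells (about 1% of CD4 cells is enough). All three are required. Most recipients of such a dose may never reach endpoint.
3. Our default will be about 3 million CD4+CD25− cells, or roughly 20 million splenocytes. If more T cells are needed, we will deplete B cells or purify CD4 cells, which still cause disease at 6–10 million. Removing residual Foxp3+ cells with a reporter also removes protection, but risks deaths before four weeks.
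4. We will pilot the candidate beside the established dose. The primary outcome will be colon histology around day 28, since waiting for humane endpoints could leave protected mice unexamined for months. Welfare limits will still apply.
5. We will measure Foxp3+ cells among blood CD4 cells on days 14 and 28. Groups may diverge by the first bleed. At the second, roughly 3–4% suggests disease and 8–9% suggests protection, although these are not validated cutoffs.
6. We will call mice protected only on histology. Weight gain and a high total Treg frequency can coexist with severe colitis when converted Tregs are few. Where available, congenic markers will distinguish those cells.

The supporting evidence is limited, and intermediate doses are unmapped. Microbiota and depletion efficiency may move the threshold, so our pilot will decide the dose. We will treat greater T cell receptor diversity as an untested explanation.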